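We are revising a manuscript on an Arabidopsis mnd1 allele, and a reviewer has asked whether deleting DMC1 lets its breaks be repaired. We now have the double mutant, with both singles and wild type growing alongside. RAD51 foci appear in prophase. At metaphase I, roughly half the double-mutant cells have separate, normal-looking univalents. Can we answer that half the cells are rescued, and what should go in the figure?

Please hold off on that number. A univalent may contain severed chromatids that only fall apart once the sisters disjoin, so build the figure around anaphase II and early telophase II.

Collect around 50 such cells or more from each of your four genotypes, sampling several plants. Leave metaphase II out of that pool. Plot the proportion of fragmented cells, one point per plant, beside separate plots for metaphase I and anaphase I. The comparison will show how much your early scoring missed. Add fragment and bridge counts, because a percentage near its ceiling hides partial improvement. Do not score unequal groups of whole chromosomes as damage.

In a final panel, show seeds per silique. The benchmark is dmc1, which sets few seeds even with intact chromosomes. A yield as poor as that of mnd1 argues against rescue.

Your foci indicate that breaks form. If late cells resemble dmc1, tell the reviewer that repair is restored. If nearly all contain fragments, say that the phenotype is milder but repair remains faulty.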